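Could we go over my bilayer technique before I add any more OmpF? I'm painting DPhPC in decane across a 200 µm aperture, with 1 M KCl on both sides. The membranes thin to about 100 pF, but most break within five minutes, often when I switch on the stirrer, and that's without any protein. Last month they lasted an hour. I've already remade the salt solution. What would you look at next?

My first suspect would be the lipid solution. A drop from an hour to five minutes with the same technique usually means something has aged or become contaminated. DPhPC resists oxidation, but the working solution still picks up water and impurities, and its concentration drifts. Dry an aliquot from a new ampoule under nitrogen, give it 30 to 60 minutes under vacuum to remove the chloroform, and dissolve it at about 20 mg/ml in fresh decane. Use glass vials with PTFE-lined caps.

Next I'd clean the chamber, especially if it has seen OmpF, because traces of detergent from the stock make membranes fragile. Rinse thoroughly with hot water, ethanol if the material tolerates it, and ultrapure water, then dry completely. Replace the brush or painting rod too. Pretreat the aperture with about 1 µl of lipid solution and let it dry for 10 to 15 minutes before filling. While the cup is out, inspect the hole under a microscope, since a nicked or cracked rim calls for a new cup.

The stirrer may just be finishing off weak membranes. To check, paint three with it off and time them. If they last, look for a bar that wobbles or hits the wall, or a motor touching the chamber. Use the smallest bar, ramp up from zero, and keep the liquid levels equal. If they break at the flick of the switch even with the bar removed, it's an electrical spike, so check the grounding. If they die unstirred despite fresh lipid and cleaning, borrow a cup that works for someone else.

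Your 100 pF is reasonable for that aperture, so thinning looks fine. I'd go back to OmpF once a bare membrane holds for 30 minutes at 100 mV, with only a picoamp or so of leak, and survives stirring. Then add a microlitre or less of well-diluted stock, and stop stirring at the first insertion.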